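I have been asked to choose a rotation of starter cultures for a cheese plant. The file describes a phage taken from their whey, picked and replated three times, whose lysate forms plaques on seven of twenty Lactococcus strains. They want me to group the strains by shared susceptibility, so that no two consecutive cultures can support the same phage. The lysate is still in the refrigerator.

My grouping assumes that one phage infects all seven, but three pickings can leave two unrelated phages together. For now, those hosts belong to the lysate. I will sequence that tube, assemble de novo, inspect every well-covered contig and look for separate particle sizes by electron microscopy. If two phages appear with clearly different tails, I can provisionally pair genomes with particles, since the ratio of tape measure gene lengths should approximate the ratio of tail lengths. Before drafting the rotation, I will identify plaques on each strain by genome-specific PCR, with uninfected lawn as my control.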